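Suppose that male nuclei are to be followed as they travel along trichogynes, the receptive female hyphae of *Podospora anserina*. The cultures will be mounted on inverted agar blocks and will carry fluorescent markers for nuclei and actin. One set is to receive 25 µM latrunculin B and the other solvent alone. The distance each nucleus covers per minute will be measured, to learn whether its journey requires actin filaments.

Dose becomes a concern in this mount when the target is microtubules. Judging from unquantified images, bundles survive 175 µM nocodazole and nearly vanish at 350 µM. Results vary among laboratories, so that drug should be titrated against a tubulin reporter.

The present experiment, however, targets only actin. Latrunculin B at the standard 25 µM removes filaments from trichogynes on these blocks almost immediately, so there is no reason to raise it. Use 25 µM, confirm filament loss in each cell with the actin marker, and compare nuclear speeds with the solvent control.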